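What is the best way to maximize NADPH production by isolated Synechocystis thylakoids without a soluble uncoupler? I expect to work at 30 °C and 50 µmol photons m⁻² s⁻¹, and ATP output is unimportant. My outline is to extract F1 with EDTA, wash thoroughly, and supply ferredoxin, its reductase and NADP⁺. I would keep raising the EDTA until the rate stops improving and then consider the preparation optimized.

Your outline replaces the soluble electron carriers but leaves out the phycobilisomes. Isolation already thins out these light-collecting complexes, and after 10 mM EDTA they are all but gone, which caps the rate at your light level. Tuning EDTA will earn you about a third, and the response is flat from 2.5 to 10 mm, so you would stop at roughly half of what is available.

Fix EDTA at 10 mM for one hour at 4 °C. Sonicate on ice, then wash twice into buffer with 10 mM MgCl₂. Now make the addition that counts: per milliliter, mix membranes containing 5 µg chlorophyll with purified phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin. Doubling that amount won't help. Give them 20 minutes of darkness at room temperature and recover the membranes by pelleting.

This brings an approximately twofold rise, close to what 5 µM FCCP achieves in unstripped membranes given the same antennae. Make stripping plus reconstitution your standard preparation, and store it dark at 4 °C until use.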